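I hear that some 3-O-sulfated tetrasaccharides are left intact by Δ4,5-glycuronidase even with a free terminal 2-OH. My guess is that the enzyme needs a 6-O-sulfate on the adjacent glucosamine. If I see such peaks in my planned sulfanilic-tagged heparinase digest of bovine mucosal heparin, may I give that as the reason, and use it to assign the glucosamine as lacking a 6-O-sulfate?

Such tetrasaccharides do often escape cleavage in these digests, but your explanation is unproven, and some assigned that 6-O-sulfate appear to escape too. Offer it as a possibility, and base neither a 6-O nor a 2-O assignment on resistance. For the terminal position, dilute 100 µL of digest threefold in 5 mM sodium phosphate (pH 7.0) and add 20 milliunits of Δ4,5 2-O-sulfatase. After 24 hours at room temperature, compare with untreated material by LC-MS, and report 2-O-sulfation for the peaks that convert with a loss of 80 Da.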